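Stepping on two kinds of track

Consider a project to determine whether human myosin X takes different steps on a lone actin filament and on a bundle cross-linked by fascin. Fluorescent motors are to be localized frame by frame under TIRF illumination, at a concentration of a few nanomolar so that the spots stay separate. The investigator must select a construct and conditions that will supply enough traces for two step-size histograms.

Begin with the whole protein. Full-length human myosin X steps processively on both tracks without added cargo, activating lipid or an engineered dimerization domain.

On paper this looks unlikely. The motor autoinhibits, its isolated coiled-coil has a Kd of about 0.6 µM, and one might guess that any dimers would separate quickly on dilution. None of these considerations measures how many runs appear in a chamber, however, and the following preparation supplies enough for step analysis.

1. Co-express the motor with calmodulin in the baculovirus system, using a monomeric N-terminal mWasabi tag.
2. Hold the stock near 10 µM.
3. When the chamber is ready, dilute to 7 nM in motility buffer containing 0.5 µM calmodulin, and load at once.
4. Record at 30 °C in 50 mM KCl at pH 7.0. Use 1 mM ATP to see runs and 2 µM ATP to resolve steps.

If a preparation glides actin but yields no runs, a good substitute is residues 1–938 joined through a flexible 19-residue linker to a leucine zipper, which takes similar steps on both tracks. Otherwise, build both histograms from the full-length motor.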